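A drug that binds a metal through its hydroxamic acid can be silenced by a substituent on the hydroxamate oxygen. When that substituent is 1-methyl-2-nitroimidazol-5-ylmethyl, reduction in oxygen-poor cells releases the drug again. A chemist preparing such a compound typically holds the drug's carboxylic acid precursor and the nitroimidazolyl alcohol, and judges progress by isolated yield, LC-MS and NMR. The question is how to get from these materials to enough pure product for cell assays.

The nitroimidazole decides the route, because its O-substituted hydroxylamine is unstable. Hydroxylamine needs an acyl group on nitrogen and the mask on oxygen, so two orders are possible. Attaching the mask first passes through that unstable reagent. Acylation must therefore come first. Deprotonating the resulting hydroxamic acid makes its oxygen strongly nucleophilic, while Boc groups keep the drug's other nitrogens from competing. Hence, add sodium hydride in DMF at −5 °C, then the chloromethyl nitroimidazole, and let a small batch reach room temperature without heating. Expect roughly 70–85%, subject to a pilot, and confirm O-attachment by carbon NMR.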